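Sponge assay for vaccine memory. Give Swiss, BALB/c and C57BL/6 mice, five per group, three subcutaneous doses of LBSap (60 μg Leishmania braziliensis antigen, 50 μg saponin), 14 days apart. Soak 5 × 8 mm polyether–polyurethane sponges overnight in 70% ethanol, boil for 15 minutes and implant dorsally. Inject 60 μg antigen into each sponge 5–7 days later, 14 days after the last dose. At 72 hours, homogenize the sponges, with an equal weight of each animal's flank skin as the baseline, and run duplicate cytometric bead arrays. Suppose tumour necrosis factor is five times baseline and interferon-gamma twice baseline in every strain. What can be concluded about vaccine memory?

The baseline is flank skin, which has received neither an implant nor an antigen injection. By harvest, the sponge has been in place for 8–10 days and holds a foreign-body reaction rich in macrophages, a major source of tumour necrosis factor. Injecting crude parasite antigen can add innate stimulation, including interferon-gamma from natural killer cells. These processes could plausibly produce fivefold and twofold differences over quiet skin in a mouse that was never vaccinated. Equal weights of sponge and skin also differ in cell content and ease of extraction. Agreement among strains does not help, since all three react to implants.

Nothing can therefore be concluded about memory, for or against. The result shows only that antigen-injected sponges yield more of these cytokines than skin.

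Repeat the assay with saline-treated and saponin-only mice alongside the vaccinated animals, using both antigen-injected and vehicle-injected sponges in each group. Memory would appear as an antigen-dependent rise, particularly in interferon-gamma, that is greater in vaccinated mice than in controls.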